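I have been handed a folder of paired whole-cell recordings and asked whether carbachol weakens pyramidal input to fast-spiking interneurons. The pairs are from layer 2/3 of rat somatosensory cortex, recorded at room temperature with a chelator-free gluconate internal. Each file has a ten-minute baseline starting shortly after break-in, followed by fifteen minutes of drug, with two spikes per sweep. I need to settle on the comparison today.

Can I trust such an early baseline? I would worry in layer 5A, where dialysing the pyramidal cell seems to push release upward for up to half an hour. These pairs are in layer 2/3, however, and that connection holds steady under these conditions, so the ordinary comparison applies.

I will run my routine checks on baseline flatness and access resistance, then divide each pair's mean first EPSP over the last five drug minutes by its baseline mean. Failures and paired-pulse ratios will come from those same windows. I need no cell-replacement experiments.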